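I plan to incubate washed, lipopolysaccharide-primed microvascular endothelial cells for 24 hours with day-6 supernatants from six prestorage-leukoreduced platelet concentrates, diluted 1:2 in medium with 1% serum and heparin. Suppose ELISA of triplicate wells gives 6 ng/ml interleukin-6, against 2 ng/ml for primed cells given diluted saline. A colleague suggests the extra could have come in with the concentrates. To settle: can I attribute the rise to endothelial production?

The ELISA sees interleukin-6 regardless of who made it, so your colleague's idea deserves some arithmetic. If the endothelium made nothing extra, the supernatants would have to supply 4 ng/ml after twofold dilution, meaning about 8 ng/ml in the bag. Interleukin-6 accumulating in stored concentrates comes essentially from contaminating leukocytes, and yours were removed before storage. I would expect roughly a few to a few tens of pg/ml, at least a hundredfold too little. Without an endothelial response, your wells would still read about 2 ng/ml.

The supernatants also bring plasma, which saline lacks. Its soluble CD14 and lipopolysaccharide-binding protein could amplify the response to any residual lipopolysaccharide, although washing limits this. That could affect which ingredient gets the credit, but the interleukin-6 would still be endothelial.

So yes, you can attribute the rise to endothelial production, and 6 ng/ml is plausible for primed cells over 24 hours. A cell-free well of each diluted supernatant would document the negligible carryover cheaply. You would need a matched plasma or day-0 supernatant control only to claim that something accumulating during storage is the stimulus.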